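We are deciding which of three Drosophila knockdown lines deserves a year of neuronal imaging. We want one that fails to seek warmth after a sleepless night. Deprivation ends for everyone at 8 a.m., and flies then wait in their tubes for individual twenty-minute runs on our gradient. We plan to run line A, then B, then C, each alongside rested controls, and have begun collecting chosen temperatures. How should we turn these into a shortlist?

The detail that matters is the wait after 8 a.m. Queued flies can sleep, and about two hours of recovery removes the warm shift. Line C could therefore look defective merely because it goes last. Baseline preference also climbs during the day.

Shorten the queue before ranking anything. A fly on its own settles in around three minutes, so read the temperature at its location once at that point. Tracking it for twenty gives much the same answer. Including handling, one runway then takes 24–30 flies in two hours instead of about five.

Use the same two-hour window daily, mix all lines and conditions within it, and stagger deprivation so that every fly has the same minimal recovery time. Include genetic controls, which should shift by roughly 1–2°C. Shortlist lines whose deprived-minus-rested difference is convincingly smaller than that of those controls.

The short timing rests on limited wild-type evidence. Compare 3, 10 and 20 minutes in each line first, because slow walkers may need longer or get trapped in the cold.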